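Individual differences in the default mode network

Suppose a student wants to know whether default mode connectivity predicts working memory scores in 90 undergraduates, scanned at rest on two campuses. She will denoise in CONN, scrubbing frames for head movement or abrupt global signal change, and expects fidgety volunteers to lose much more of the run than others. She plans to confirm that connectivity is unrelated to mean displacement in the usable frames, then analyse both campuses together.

The important detail is that the volunteers will lose unequal amounts of data, while the proposed motion measure covers only what they keep. It omits the largest movements and the frames dropped for signal changes. Connectivity can pass against this measure and still vary with frame loss, possibly because heavily scrubbed people yield noisier or biased estimates. That dependence would be carried into the analysis of memory scores.

First, tabulate each volunteer's mean displacement, number of scrubbed frames and proportion of frames retained.

Second, choose 1,000 grey matter voxels, the same for everyone, and compute the connections among them. Use the denoised data, since data that pass earlier can fail after denoising.

Third, within each campus, correlate every connection across volunteers with each of the three measures. Repeat with volunteers permuted to obtain null distributions. Scale the observed and null histograms to unit area and measure the area they share. By custom, more than 95% is a pass, and it is needed on all three measures.

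Fourth, exclude corrupted images, failed normalisations and retained proportions below Q1 − 3 × IQR, using quartiles from the full sample. These exclusions together improve overlap and clear most failing sites. Recompute all three scores.

Fifth, if a campus still fails, one option is to remove the volunteer with the lowest retained proportion, recheck and repeat. The score then decides when to stop, so the resulting pass does not independently show that the data are better. Should a few removals fall short, different denoising is worth trying and rechecking, though it may not help.

Finally, run the checks on both campuses combined, because the pool can fail on proportion retained when each passes alone. The student should lock her exclusions and denoising at this point, and only then bring in the working memory scores.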